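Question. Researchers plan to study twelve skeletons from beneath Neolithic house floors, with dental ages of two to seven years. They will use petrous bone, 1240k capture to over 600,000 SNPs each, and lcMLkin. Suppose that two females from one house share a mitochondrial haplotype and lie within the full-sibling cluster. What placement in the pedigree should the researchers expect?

Model answer. A relationship is being read from one genome-wide value, and sex and maternal lineage don't separate the alternatives. Such a reading can fail silently if estimation error gives one kind of pair the value typical of another. With lcMLkin, an unexplained excess in k0, the fraction of the genome unshared by descent, can make a well-covered mother and daughter pass for sisters.

That mistake requires a pair in which one could be the parent. These individuals all died by about seven, well before puberty, so none had offspring. No parent–offspring pair exists in this sample to be misplaced.

The researchers should expect sisters and accept the cluster assignment as it stands. They can place both girls in one generation, as daughters of the same unsampled couple, and continue building the tree.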